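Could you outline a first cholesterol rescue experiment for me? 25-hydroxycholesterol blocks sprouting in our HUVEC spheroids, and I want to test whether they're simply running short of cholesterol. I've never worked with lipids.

I'd add back water-soluble cholesterol, a complex with methyl-beta-cyclodextrin that is easy to handle. Run four conditions: vehicle, 25-HC, cholesterol alone, and both together.

- Dissolve 25-HC at 10 mM in ethanol and store aliquots at -20 °C in the dark. Use the lowest dose that reliably blocks sprouting, with matched ethanol at 0.1% or less.
- Dissolve the complex in water at 1 mg/mL actual cholesterol, filter and freeze in aliquots. The powder is usually only about 4% cholesterol, so that means roughly 25 mg of powder per mL. Check your lot and put both concentrations on the label.
- First try 2.5, 5, 10 and 20 µg/mL cholesterol on HUVEC monolayers overnight in your assay medium. Take the two highest harmless doses forward, since too much rounds up and kills cells.
- Add both sterols with your usual sprouting stimulus, counting the gel volume in the final concentrations. Keep the serum level and lot constant, because serum supplies cholesterol.
- At about 24 hours, measure cumulative sprout length blind in at least ten spheroids per condition and add a live/dead stain. Aim for three independent experiments.
- In parallel wells, measure HMGCS1, LDLR, FDFT1 and DHCR7 by qPCR in all four conditions. 25-HC represses these SREBP-2 targets, but adding soluble cholesterol can restore them. Whether it does in HUVECs needs checking.

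If cholesterol does little to sprouting alone but restores it while those genes stay low, that supports a shortage of accessible cholesterol. If the genes recover too, it may simply have cancelled the inhibition, so you can only say that it counteracts 25-HC. Follow up with LDL at about 50 µg/mL protein and the same qPCR. This avoids cyclodextrin, although rescue may be weaker because 25-HC lowers LDL receptor levels. Empty cyclodextrin isn't a neutral vehicle control, as it strips cholesterol from cells.

If nothing rescues, try preloading with cholesterol during spheroid formation. You can check delivery by qPCR, since cholesterol alone should lower HMGCS1. If it gets in and sprouting stays blocked, try 100 to 500 µM mevalonate, because 25-HC also limits isoprenoid synthesis, though repressed downstream enzymes may prevent rescue. Also see whether 1 µM GW3965 mimics the block, which would suggest LXR activation.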